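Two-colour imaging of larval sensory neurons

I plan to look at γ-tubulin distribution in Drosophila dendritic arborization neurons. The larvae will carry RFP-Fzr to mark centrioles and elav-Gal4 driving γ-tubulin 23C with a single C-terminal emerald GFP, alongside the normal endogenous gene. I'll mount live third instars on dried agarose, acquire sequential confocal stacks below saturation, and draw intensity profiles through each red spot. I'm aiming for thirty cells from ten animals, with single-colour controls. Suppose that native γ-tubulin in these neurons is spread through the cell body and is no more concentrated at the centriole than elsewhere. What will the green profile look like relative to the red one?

Let's draw the red profile first, as a sharp peak at the centriole. For green, we're comparing that spot with neighbouring cytoplasm in the same cell, so expression level and imaging depth largely cancel.

What doesn't automatically cancel is that we see tagged, Gal4-driven protein and infer the behaviour of native protein. The tag could impair recruitment, or excess free protein could drown a small peak. Either would matter if there were enrichment to hide, but we've supposed there is none. To change our prediction, the fusion would have to create centriolar binding of its own. That is unlikely for a single C-terminal GFP, and any aggregates would have no particular reason to coincide with the red spot. If we later argue backwards from a flat trace, seeing the fusion at centrosomes in dividing cells would be useful support.

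Could red leak into green and make a peak? Sequential acquisition makes that small, and our RFP-only control measures it directly.

So we expect a sharp red peak over a roughly flat green profile, with a spot-to-cytoplasm green ratio near one. Green should sit above background across the cytoplasm, perhaps dipping over the nucleus and falling at the cell edge, with no reproducible peak aligned with the red.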